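A cytometrist would naturally assume that mouse cells carrying a Rorc lineage reporter, but no visible T cell receptor, are innate lymphoid cells. I've been reading that T cells carry the reporter too, and those displaying little receptor crowd the gate until another marker, CD5, exposes them.

What I take from this is that a label selects everything that shares it, and the cells I had in mind get all the credit.

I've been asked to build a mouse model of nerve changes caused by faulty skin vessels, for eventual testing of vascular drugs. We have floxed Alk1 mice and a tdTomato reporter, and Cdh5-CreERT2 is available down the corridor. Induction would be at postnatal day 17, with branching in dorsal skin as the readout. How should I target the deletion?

Borrowing that line would let Cdh5 define my cells, as Rorc does theirs. My T cells would be the perineurial cells around nerve bundles, which express VE-cadherin and recombine with this driver. Losing Alk1 there can itself increase branching, so we might aim vascular drugs at a sheath defect. And while a cytometrist can gate intruders out, I can't undo a deletion.

I therefore need an endothelial driver verified to spare perineurium. I'll cross candidates to the reporter, use our tamoxifen regimen, and stain thick sections for CD31 and neurofilament. Labeled, CD31-negative tubes around axons in single confocal planes will disqualify a line. A Krt19-CreERT arm will test the sheath separately. I'll also pilot survival and branching with any endothelial line, since Cdh5-CreERT2 Alk1 mutants, besides losing the gene in both endothelium and perineurium, die of vascular defects soon after day 25 with little nerve change.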